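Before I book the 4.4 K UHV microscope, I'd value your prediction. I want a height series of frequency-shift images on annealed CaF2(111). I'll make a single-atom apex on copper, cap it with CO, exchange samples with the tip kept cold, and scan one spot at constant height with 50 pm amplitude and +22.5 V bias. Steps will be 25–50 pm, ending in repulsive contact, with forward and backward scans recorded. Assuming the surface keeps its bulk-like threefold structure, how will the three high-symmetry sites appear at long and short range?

CaF2(111) ends in an F–Ca–F trilayer, with a lateral period of about 386 pm. The three sites are top fluorine, calcium roughly 80 pm lower, and deeper fluorine another 80 pm down. The lattice's electrostatic corrugation decays over only about 50 pm, so it mainly senses the small negative charge at the CO's oxygen end. Your bias drops largely across the thick insulator and chiefly affects the background.

Could a lost CO or rearranged apex masquerade as height dependence? CO on copper is normally stable through a cold exchange and gentle repulsive imaging, where it bends reversibly. Damage would generally cause an abrupt jump or broken symmetry, evident in your successive forward and backward scans. I'd expect smooth, distance-driven changes.

At long range, with less negative frequency shift shown bright, top fluorine should be brightest because it repels the oxygen. Calcium should be darkest because it attracts it, and the deeper fluorine site should be intermediate, giving a threefold pattern.

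Closer in, Pauli repulsion starts over the protruding fluorines, initially strengthening those spots. The CO then deflects away from them towards the lower sites, sharpening the features into ridges between neighbouring top fluorines. At the closest heights, contrast can partly invert as the CO slips aside. The two hollows should remain inequivalent, though their brightness order will depend on height and CO stiffness. I'd book it, and assign sites from the distant images.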